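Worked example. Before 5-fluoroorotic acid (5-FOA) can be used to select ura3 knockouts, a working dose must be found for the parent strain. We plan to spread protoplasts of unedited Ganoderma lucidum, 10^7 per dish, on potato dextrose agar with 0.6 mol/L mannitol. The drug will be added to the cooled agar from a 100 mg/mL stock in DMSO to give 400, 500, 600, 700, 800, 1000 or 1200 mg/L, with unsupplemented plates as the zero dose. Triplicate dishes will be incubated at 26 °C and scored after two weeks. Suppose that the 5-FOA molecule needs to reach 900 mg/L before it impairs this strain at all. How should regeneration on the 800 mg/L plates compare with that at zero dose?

Regeneration at 800 mg/L should be about the same as at zero dose. Both sets of dishes should carry abundant colonies after two weeks, probably merging into a lawn, with only the usual variation among triplicates.

The drug is below the 900 mg/L at which it begins to impair this strain. The parent has a working ura3 gene and can convert 5-FOA into toxic fluorinated nucleotides, but by our supposition it does not make enough at this dose to suffer. The medium, mannitol, inoculum and temperature are the same on both sets of plates.

The one other difference is the solvent, since the unsupplemented plates contain no DMSO. Could that suppress regeneration by itself? Reaching 800 mg/L from a 100 mg/mL stock takes 8 mL per litre, or 0.8% by volume. Fungi generally tolerate DMSO at around 1%, and substantial inhibition usually takes several percent. Protoplasts are more delicate than walled hyphae, but DMSO crosses membranes readily, so this amount creates no lasting osmotic imbalance, and the mannitol still supports them while they rebuild their walls. At most we might expect slightly slower colony expansion, which would hardly show after two weeks. Even if only about one protoplast in a thousand regenerated, each dish would start roughly ten thousand colonies, so a small solvent effect could not be mistaken for killing.

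The 800 mg/L plates should therefore be scored as growing normally, as should those at 400 to 700 mg/L. Inhibition can first appear at 1000 mg/L in this series, and the working dose for selection will be 1000 mg/L or higher, depending on where growth of the parent stops completely.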